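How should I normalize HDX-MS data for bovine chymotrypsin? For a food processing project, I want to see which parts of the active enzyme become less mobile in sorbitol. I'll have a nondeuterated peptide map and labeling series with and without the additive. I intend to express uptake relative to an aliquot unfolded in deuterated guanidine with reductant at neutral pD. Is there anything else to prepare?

Prepare a second unfolded aliquot containing an active-site inhibitor of chymotrypsin, and give the first the same solvent.

The reason comes from human prolyl oligopeptidase, which loses specific peptides containing its target residues in 6 M guanidine near neutral pH. Any peptide lost that way has no maximum to normalize against. This has only been mentioned briefly for that enzyme, so you need to find out whether yours behaves similarly.

Try putting the inhibitor in before unfolding, and judge the dose by the peptides you recover, since rescue isn't assured. Incubate both aliquots identically at the deuterium fraction of your series, then quench and digest them like everything else. Compare each with the nondeuterated map, noting whether absent peptides contain chymotrypsin's favored residues, such as phenylalanine, tyrosine and tryptophan.

If the plain aliquot is complete, use it. If inhibition brings peptides back, use their masses from that aliquot, but keep the plain one for the catalytic peptide if it survives, because a covalent inhibitor may hide it. Where both fail, check inhibition and preparation, and assess sorbitol's effect from uncorrected uptake.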